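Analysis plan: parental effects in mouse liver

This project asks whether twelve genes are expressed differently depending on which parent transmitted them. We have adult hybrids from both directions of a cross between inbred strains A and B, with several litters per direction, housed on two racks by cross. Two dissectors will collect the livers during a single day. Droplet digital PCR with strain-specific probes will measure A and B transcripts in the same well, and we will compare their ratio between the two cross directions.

Dissections will alternate between cross directions, with each dissector handling both and each litter spread across the day. Cages will be mixed between racks beforehand. We will log the order, time and operator for every liver.

Emptying one rack and then the other would make cross direction inseparable from time of day. Measuring both transcripts in one well cancels RNA input, but liver expression follows feeding and the circadian clock, and the strains' alleles may follow them differently. A ratio that changes between morning and afternoon would then resemble a parental effect. How much these twelve genes drift is unknown, so each ratio will be plotted against time.

For each gene, we will fit log2(A/B) = cross direction + dissector + a cubic in order within dissector, with precision weights and a random litter effect. The curve will be simplified if animals are few. Order effects will be presented beside adjusted and unadjusted cross effects.

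If the schedule breaks down and the directions end up in separate periods, we will declare the comparison confounded and repeat it with alternation before claiming a parental effect.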